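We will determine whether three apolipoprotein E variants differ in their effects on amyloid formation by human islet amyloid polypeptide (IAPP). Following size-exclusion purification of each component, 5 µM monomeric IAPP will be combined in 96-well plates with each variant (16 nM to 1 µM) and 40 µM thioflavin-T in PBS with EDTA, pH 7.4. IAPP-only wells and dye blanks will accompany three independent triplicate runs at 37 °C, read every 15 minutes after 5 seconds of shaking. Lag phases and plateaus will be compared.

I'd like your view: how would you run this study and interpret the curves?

Thioflavin-T follows fibril accumulation, so the lag reflects nucleation and early growth, while the plateau depends on both fibril amount and dye binding. Purifying monomeric IAPP removes seeds that would otherwise obscure differences.

Almost any added protein might alter these curves by coating surfaces or binding peptide weakly. Here, however, the comparison is between nearly identical proteins at matched concentrations. Generic protein effects are shared, so they cannot readily explain a reproducible difference between variants. An unrelated protein would be needed only for the separate claim that the activity is peculiar to ApoE.

I would run the study as proposed, matching ApoE concentrations carefully, distributing variants across each plate and adding IAPP last. Subtract blanks, express each lag relative to that run's IAPP-only wells, and treat the three runs as the replicates. Read longer lags as delayed assembly, and lower plateaus as less dye-positive material once the curves have levelled off. A variant that consistently produces the same delay at a lower concentration is the more potent inhibitor.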